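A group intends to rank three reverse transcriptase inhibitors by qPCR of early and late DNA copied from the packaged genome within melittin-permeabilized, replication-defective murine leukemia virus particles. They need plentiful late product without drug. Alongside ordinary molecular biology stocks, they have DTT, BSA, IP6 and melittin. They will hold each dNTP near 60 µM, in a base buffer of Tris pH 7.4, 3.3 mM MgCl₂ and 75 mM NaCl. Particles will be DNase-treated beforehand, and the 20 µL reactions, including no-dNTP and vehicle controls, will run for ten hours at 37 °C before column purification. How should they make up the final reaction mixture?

The four dNTPs total 240 µM, or about 5 nmol in 20 µL. A complete double-stranded viral DNA takes roughly 18,000 nucleotides, so even 10⁸ completed genomes would consume only 3 pmol. Substrate is in thousandfold excess. Time is also ample, since at one nucleotide per second both strands take about five hours. Late product is more likely to be limited by how many cores stay competent through both strand transfers.

A few dozen polymerase molecules inside a core are at roughly 100 µM, but become enormously diluted if it opens. Permeabilization likewise dilutes the small polyanions that support the capsid. IP6 at tens of micromolar would greatly exceed its binding sites while sequestering little magnesium, so it belongs in the mixture.

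Adding only IP6 and the other named reagents, however, leaves a large difference from cytoplasm. Cells contain several millimolar ribonucleotides, which supply bulk polyanion and hold free magnesium near 0.5 to 1 mM. Here the dNTPs bind at most 0.24 mM of the 3.3 mM magnesium, leaving about 3 mM free. That excess can compete with the capsid for IP6 and favor template cleavage and pausing at folded RNA. The risk is good early product with little late product. About 3 mM ordinary rNTPs would bring free magnesium near 0.5 mM, and the polymerase discriminates strongly against incorporating them.

Plasmid carryover and pre-existing viral DNA are already covered by the DNase treatment and no-dNTP control, while the column limits drug carryover into the qPCR.

The mixture should therefore contain the stated buffer and dNTPs, about 40 µM IP6, 3 mM neutralized, magnesium-free rNTPs, mostly ATP, 1 mM DTT, 0.3 mg/mL BSA and melittin at a permeabilizing level of roughly 10 µg/mL. Because these estimates cannot fix the optimum, one drug-free run should compare 0, 3 and 6.5 mM total rNTPs. The inhibitors should then be ranked at whichever level gives the most late product above the no-dNTP background.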